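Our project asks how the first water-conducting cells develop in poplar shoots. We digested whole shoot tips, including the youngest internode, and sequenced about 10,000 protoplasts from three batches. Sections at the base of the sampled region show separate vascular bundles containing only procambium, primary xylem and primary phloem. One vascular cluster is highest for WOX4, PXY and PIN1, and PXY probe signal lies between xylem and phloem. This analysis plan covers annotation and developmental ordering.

A hasty decision to call this cluster ray parenchyma, simply because it comes from poplar, would put the likely progenitors at the end of their own lineage. The ray interpretation belongs to debarked woody stems. There, most cambial initials are removed, rays share the three markers, and hybridization near the cambium can mislead. Endpoints then need to be matched to microdissected transcriptomes first. Results on that problem are mixed across labs, and it should be checked directly in any later sampling of wood.

Our sections show only primary vascular tissue, even at the oldest level collected. Vascular rays arise with secondary growth, so there are none here to confuse with progenitors. We will use conventional marker-based rooting, without microdissected references.

1. We will remove poor-quality cells and doublets, then confirm that the vascular clusters contain cells from all three batches.

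2. We will annotate epidermis, ground tissue, phloem and xylem with established markers. The WOX4/PXY/PIN1 cluster will be labeled procambium, consistent with the position of the probe signal.

3. We will subset procambium and primary xylem, rebuild the neighbor graph, and check that cell-cycle or digestion-stress genes do not dominate it.

4. We will root pseudotime in the procambial cluster and follow it toward differentiating vessel elements.

5. We will verify that meristem gene sets decline along the path while secondary-wall genes rise, with cell-death genes appearing late. HD-ZIP III expression will serve as supporting evidence only.

6. We will repeat the ordering within each batch and from several procambial starting cells, reporting the expression trends that persist.

Figures will show arrows from procambium to primary xylem. Their legends will state that the direction is inferred from expression and anatomy, since no lineage tracing was performed.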